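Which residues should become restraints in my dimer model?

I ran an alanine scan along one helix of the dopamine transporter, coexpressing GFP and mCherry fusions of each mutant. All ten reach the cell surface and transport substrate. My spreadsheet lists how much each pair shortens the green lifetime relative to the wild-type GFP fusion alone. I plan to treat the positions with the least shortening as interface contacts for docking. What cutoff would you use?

No cutoff is reliable until you have measured all ten GFP mutants without acceptor. Your spreadsheet mixes changes in FRET with any changes in the donor's starting lifetime. Those can be equally large, even when the mutation is far from a flexible tag and the protein works normally.

A baseline roughly a tenth longer than wild type would hide about 10% FRET, and docking would then force an irrelevant residue into the interface. A shorter baseline could make you miss a real contact. There is no good estimate of how often this occurs.

Rerun wild type and each mutant with and without its mCherry partner on the same day, keeping acquisition and membrane masks consistent. Replace your column with E = 1 − τ(mutant pair)/τ(same mutant alone), using amplitude-weighted values. For unusual baselines, confirm the construct and check its emission spectrum.

Compare at similar, low surface densities and matched acceptor levels, with a non-interacting control. Then shortlist reductions exceeding replicate scatter and test them by co-immunoprecipitation before docking, since lower FRET alone does not prove lost dimerization.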